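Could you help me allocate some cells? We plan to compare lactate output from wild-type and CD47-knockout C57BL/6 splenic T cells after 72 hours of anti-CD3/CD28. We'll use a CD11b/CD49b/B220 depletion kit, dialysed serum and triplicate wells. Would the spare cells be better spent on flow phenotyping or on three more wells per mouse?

You're relying on one procedure to reach every member of a varied population, namely the cells you want gone. Such procedures often favour some subtypes and leave others working undisturbed. DNA electroporated from the adult mouse brain's ventricle, for instance, labels almost no sphere-forming stem cells, probably because it mostly enters cells lining the cavity.

Your kit catches mature NK cells but spares immature ones lacking its three markers. CD47-deficient spleens carry more, and they proliferate alongside stimulated T cells, especially in knockouts. Fewer T cells at seeding could lower lactate, while NK growth could raise it. Extra wells would only measure that mixture more precisely, and you might blame T-cell metabolism.

Spend the cells on flow. Stain every preparation for viability, CD3, CD4, CD8 and NK1.1 at isolation and at 72 hours, setting the NK gate on unfractionated spleen. If carryover differs, sort CD4+ and CD8+ cells from both genotypes and test whether the lactate difference holds.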